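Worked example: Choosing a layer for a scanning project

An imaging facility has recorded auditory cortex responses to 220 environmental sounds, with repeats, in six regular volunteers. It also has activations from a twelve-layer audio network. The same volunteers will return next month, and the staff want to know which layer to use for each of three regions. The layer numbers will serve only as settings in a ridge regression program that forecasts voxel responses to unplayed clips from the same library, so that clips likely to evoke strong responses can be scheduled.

Layer selection needs special care when the winner is read as a region's place in a processing hierarchy. Regression can discount features that the brain lacks, whereas representational similarity analysis uses all units without reweighting. Each can therefore select a different layer with high repeatability, and a claim about cortical organization needs the support of both.

Here the layer is only a setting in a ridge forecasting program. The task itself fixes the metric, because the best layer is by definition the one that gives the best ridge forecasts. Ordinary cross-validation is the right procedure.

1. Average each unit's activation over time for every clip, and average each voxel's response over repeats.
2. Divide the clips into outer folds, keeping excerpts from the same recording together.
3. Within each outer training set, use inner folds to tune the ridge penalty for every layer. Estimate any feature scaling from training clips alone.
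4. For each volunteer and region, select the layer with the best inner-fold accuracy, summarized as the median correlation between predicted and measured responses across voxels.
5. Refit that model on the outer training set and evaluate it on the untouched fold. Keeping selection apart from evaluation prevents a lucky winner from inflating the score.
6. Put a spectrotemporal filterbank through the same folds to check that the network improves on a simple baseline.
7. If it does, repeat the selection using all 220 clips, fit the final models, and rank the unplayed clips by predicted response.

If neighboring layers perform almost equally, either will serve. A different winner under representational similarity analysis would not alter the decision, since unhelpful features that ridge successfully discounts do little harm to its forecasts. The facility should record each choice as the layer used for ridge prediction, note its held-out accuracy, and schedule the clips.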